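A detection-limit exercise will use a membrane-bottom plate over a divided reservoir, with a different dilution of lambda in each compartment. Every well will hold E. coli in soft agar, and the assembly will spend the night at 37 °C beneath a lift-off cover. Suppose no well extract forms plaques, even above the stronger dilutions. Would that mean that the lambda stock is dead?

A plaque requires viable phage below the membrane, passage into the well, and enough recoverable phage there after incubation. A blank therefore implicates the stock only if the later stages work.

Here that condition fails. Under these conditions, lambda is recovered from soft agar sealed with adhesive PCR film, but not from soft agar under a loose lid. Live and dead stocks thus predict the same blank.

Keep the stock and repeat the series under film. Include host-free wells, and if those are also blank, investigate membrane contact, phage passage and phage survival.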